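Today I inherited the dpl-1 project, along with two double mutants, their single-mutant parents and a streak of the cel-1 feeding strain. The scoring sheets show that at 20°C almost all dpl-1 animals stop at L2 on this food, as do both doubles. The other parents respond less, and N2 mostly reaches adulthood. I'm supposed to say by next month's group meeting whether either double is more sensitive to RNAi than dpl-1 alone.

I need dpl-1 off the ceiling. My reflex is to keep halving the dose, but N2's poor response suggests there is little knockdown to spare. Just one-third vector might abolish most arrest, and halving might flatten the doubles as well.

I'll equalize culture densities and seed 100%, 85%, 75%, 67% and 50% cel-1, topped up with vector. The strongest mix leaving roughly 5–20% of dpl-1 arrested will do for the side-by-side comparison, since I only need room above it. I can't assume that window holds for this strain, so the pilot comes first.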